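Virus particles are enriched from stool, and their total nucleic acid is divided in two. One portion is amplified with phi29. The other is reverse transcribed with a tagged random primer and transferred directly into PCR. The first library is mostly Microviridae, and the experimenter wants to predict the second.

Amplification requires a tag at each end. Reverse transcriptase copies DNA, so readily primed single-stranded genomes can gain the first tag. Unused primer then enters the PCR at up to its original concentration times transferred volume divided by PCR volume. A few tenths of a micromolar could supply the second tag, making separate second-strand synthesis unnecessary.

Predict, therefore, that Microviridae will dominate again. Since both routes may favor them, agreement cannot establish true abundance. This mechanism is untested and laboratories report mixed outcomes, so check with known single- and double-stranded spike-ins.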